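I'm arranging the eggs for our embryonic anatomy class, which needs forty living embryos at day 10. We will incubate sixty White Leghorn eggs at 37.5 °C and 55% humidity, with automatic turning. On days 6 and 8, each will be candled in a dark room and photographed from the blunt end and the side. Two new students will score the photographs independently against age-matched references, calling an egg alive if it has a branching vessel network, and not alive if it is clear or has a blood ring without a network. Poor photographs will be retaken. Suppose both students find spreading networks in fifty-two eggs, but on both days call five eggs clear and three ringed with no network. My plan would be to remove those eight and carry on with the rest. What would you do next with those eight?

By day 8, a living embryo should have an extensive network of vessels, and White Leghorn shells let you see it well. The mistake that would cost you something is discarding a live egg, so could any of these eight be merely slow or badly seen? An embryo lagging by a day might be unimpressive on day 6, but it should show vessels two days later. An awkward position could hide it in one view, but hardly from both the end and the side on two occasions, with poor photographs retaken.

Your students are new and share the same pictures, so their agreement alone would not exclude a common error. However, they found networks in fifty-two eggs using the same lamp and references, which shows that they can see vessels under your conditions. The three ringed eggs also carry a positive sign of early death, since a ring forms as blood collects after the circulation fails. A healthy yolk circulation has a bordering vessel that can resemble a ring, but it encloses a branching network, and your rule already makes that distinction. The five clear eggs were either infertile or died very early, and you would treat them the same way in either case.

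The numbers give no reason to suspect the incubator. Eight failures in sixty is about 13%, an ordinary loss, and your settings are standard. A recently dead embryo can retain visible vessels for a while, so one or two of the fifty-two might disappoint you. You would need to lose thirteen to fall short of forty, though, which is very unlikely between days 8 and 10 in steady conditions.

Another round of candling would almost certainly give the same answer, while keeping dead eggs warm gives any bacteria in them more time to grow. I would be confident enough to remove all eight now and dispose of them by your usual route for egg waste. Then carry on incubating the other fifty-two for the class, just as you planned.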